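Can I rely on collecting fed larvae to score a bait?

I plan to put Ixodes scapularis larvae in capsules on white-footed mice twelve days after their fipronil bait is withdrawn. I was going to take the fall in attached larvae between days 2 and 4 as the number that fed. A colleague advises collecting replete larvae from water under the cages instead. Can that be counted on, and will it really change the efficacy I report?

Best answer: Yes, use recovery. It finds successful feeders that subtraction misses. Once protection is incomplete, subtraction misses a larger share of them on treated mice than on controls, so it puts efficacy roughly 10 to 15 percentage points higher. It can even show 100% control while some larvae finish their meal.

You won't account for every tick. Expect over a third of those applied to remain missing, and base your result on the replete larvae you actually collect.

Apply 40 larvae to each of about ten treated and ten control mice. House every mouse over its own water moat and search it twice daily through day 4, carrying on for as long as live larvae are feeding. Efficacy is 100 × (C − T) / C, where C is the mean number of replete larvae recovered per control mouse and T is the mean per treated mouse.

Report that as your twelve-day result, and list each mouse's count beside it, since one animal can supply all the survivors.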